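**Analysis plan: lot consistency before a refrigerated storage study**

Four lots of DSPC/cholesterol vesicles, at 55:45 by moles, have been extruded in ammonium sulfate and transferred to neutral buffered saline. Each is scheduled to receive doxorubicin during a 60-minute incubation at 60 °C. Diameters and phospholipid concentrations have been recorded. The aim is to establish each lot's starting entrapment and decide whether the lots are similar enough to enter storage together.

Loading will proceed at 60 °C in neutral buffer as scheduled. Room temperature and pH 9 Tris would be preferable for Span 60/cholesterol/Solutol niosomes, whose gradient seems to leak away on heating. These lots are made from DSPC, a saturated phospholipid with a transition near 55 °C. Its cholesterol-containing bilayers retain an ammonium sulfate gradient during ordinary warm incubation and generally require that warmth for efficient drug entry.

After incubation in the dark, each lot will be cooled and sampled in triplicate. Half of each sample will pass through a desalting column. Both halves will be solubilized and assayed for doxorubicin against solvent-matched standards, and phospholipid will be measured to correct for column losses. Entrapment will be reported as 100 × (drug per lipid after separation)/(drug per lipid before separation). A drug-only sample will confirm that free doxorubicin stays out of the vesicle fraction.

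We will tabulate each lot's mean, spread and final diameter. Lots meeting our chosen threshold of 90% entrapment without aggregation will be purified and refrigerated.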